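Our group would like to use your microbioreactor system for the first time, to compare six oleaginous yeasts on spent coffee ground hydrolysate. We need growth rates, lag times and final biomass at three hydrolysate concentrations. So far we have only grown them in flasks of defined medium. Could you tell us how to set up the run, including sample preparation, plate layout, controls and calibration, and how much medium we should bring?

We suggest a 48-well plate with scattered-light biomass readings, running one full replicate set per plate on three separate days.

1. Adjust the hydrolysate to pH 5.5, centrifuge it and filter through 0.2 µm, since grounds and oil scatter light. Try 25, 50 and 75%, with identical nutrient additions and about 100 mM MES. Measure sugars and nitrogen, as their ratio drives lipid accumulation.
2. Inoculate washed, exponential-phase precultures to OD600 0.2.
3. Use 36 wells for six strains at three concentrations in duplicate, six for the strains in defined medium, and six for duplicate sterile hydrolysate blanks. Randomize positions.
4. Start with 1 mL per well, 28 °C, humidity control and a breathable seal, reading every 15 minutes for 96 to 120 hours. Shake at about 1,000 to 1,200 rpm, subject to the plate's fill limit.
5. Calibrate each strain against dry weight using a dilution series in each hydrolysate concentration, because color dampens the signal. Keep the gain fixed. Your yeasts may or may not lighten the hydrolysate, which would shift this calibration without showing in the sterile blanks. After the first run, compare culture and blank supernatant absorbances at the biomass wavelength. If they differ, check that strain's growth rate and lag with cell counts.
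6. Confirm final biomass by washed dry weight, since lipid accumulation and pigment changes alter the signal.

Bring 150 mL of each hydrolysate medium and 100 mL of defined medium, which covers calibration and repeats. Beforehand, try each strain in tubes at the top concentration, and lower the range if most fail to grow.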